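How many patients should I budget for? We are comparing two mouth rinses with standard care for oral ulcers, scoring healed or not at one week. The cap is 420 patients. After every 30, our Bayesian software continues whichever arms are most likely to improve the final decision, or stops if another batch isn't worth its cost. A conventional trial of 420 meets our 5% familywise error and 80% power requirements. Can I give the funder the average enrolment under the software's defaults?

Not yet, because that average may describe a design that fails your error requirement. Dropping arms by expected loss can raise false positives even with the total and final rule fixed. The likely, though untested, reason is that a lucky rinse stops recruiting but remains selectable, so its estimate is never corrected.

Settle the first stage before costing anything. Confirm that your conventional design leaves some type I error to spare. Then simulate ineffective rinses with dropping on and all 420 patients used. Move the first look from 30 to 60, 90 and onward until at most 5% of runs select either rinse. Check power with the benefit you hope for.

For both scenarios, store each stage's best decision and its expected gain in the probability of deciding correctly. Replay the runs, stopping when that gain is at most C/Q, the stage cost divided by the loss from a wrong decision. Take the largest C/Q meeting both targets, and validate it on fresh simulations.

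Give the funder both average enrolments from that validation, along with the cap.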